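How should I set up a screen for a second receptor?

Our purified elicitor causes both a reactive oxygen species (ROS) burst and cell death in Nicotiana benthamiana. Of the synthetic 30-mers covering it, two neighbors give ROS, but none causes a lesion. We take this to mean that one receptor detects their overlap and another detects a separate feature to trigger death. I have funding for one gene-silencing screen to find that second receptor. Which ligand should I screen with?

Accepted answer: Before spending the money, check whether there is a second epitope. A segment can trigger only ROS as a free peptide yet kill when attached to a carrier, so your data still fit a single recognition site.

Express the overlap in E. coli behind a His tag and maltose-binding protein (MBP), both alone and with four native residues on each side. Purify on nickel resin, keep the carrier on, and verify the masses. Infiltrate at equal molarity, well above the whole protein's half-maximal dose. If that is tens of nanomolar, 1 µM is reasonable. Give each leaf the matching free peptide, identically purified MBP and the full-length fusion too. Score on days two to five in three independent experiments.

If a short fusion kills, scan it with alanines, using fusions for death and peptides for ROS. Shared essential residues, confirmed in the whole protein, support one epitope and remove your reason for assuming two receptors. You can then screen with that fusion.

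This format effect is documented in just one protein family, so let your own comparison decide.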